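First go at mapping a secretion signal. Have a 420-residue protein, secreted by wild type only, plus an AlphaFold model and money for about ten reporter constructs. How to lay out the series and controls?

I'd make nested truncations from the end most likely to carry the signal, and spend the money in two rounds. Type III signals are N-terminal, so the reporter goes on the C terminus. For type I and most type IV substrates, reverse that and mirror the series below. If it's type IV or you don't know the system, start with the full-length protein tagged at each end, since some type IV substrates are delivered well only with a C-terminal reporter. Build the series in the orientation that works, and let the truncations tell you where the signal lies.

Assuming type III, make seven constructs first: full length, residues 1 to 20, 1 to 50, 1 to 100 and 1 to 200, a deletion lacking residues 2 to 20, and the reporter alone. The fragments show what is sufficient, and the deletion shows what is necessary. Confirm that the full-length fusion is secreted before ordering the rest. Save the last three to narrow the boundary and test an internal deletion or clustered substitutions.

Use AlphaFold to move those cuts into loops or linkers, since broken domains tend to be degraded. A low-confidence terminal stretch is a good signal candidate, so don't trim it off as junk. In type III substrates, a chaperone-binding region often follows within the first 100 or so residues, so short fragments may be secreted yet delivered poorly into host cells.

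Keep the vector, promoter, ribosome binding site and linker identical. Use Cya or TEM-1 without its signal peptide for delivery into cells, or a small tag such as HiBiT for supernatants. Avoid GFP, which can block export.

Test every construct in wild type and the secretion mutant, which costs no extra cloning, with three independent cultures and a known substrate if you can borrow one. Blot pellets and supernatants for the reporter and a cytoplasmic lysis marker such as RNA polymerase. Compare the fraction secreted, because N-terminal changes often alter expression, and only count a negative if the fusion is intact in the pellet.

If every fragment is expressed but fails, the signal may involve both ends or a folded surface, so switch to small internal deletions in the full-length protein.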